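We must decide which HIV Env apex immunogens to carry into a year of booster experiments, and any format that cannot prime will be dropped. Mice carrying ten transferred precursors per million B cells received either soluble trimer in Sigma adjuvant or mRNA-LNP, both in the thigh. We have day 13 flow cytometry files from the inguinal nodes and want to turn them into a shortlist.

Donor cells enter germinal centers only if the immunogen can engage them and delivery presents it effectively. An empty gate can reflect either failure. This protein formulation can barely prime from muscle yet work intraperitoneally, so matching routes does not equalize delivery, and thigh data alone cannot eliminate it.

It follows that you should inject the same dose intraperitoneally and count antigen-specific donor germinal center cells in spleen on days 8 and 13. Shortlist from that, with intramuscular protein as a route control. Evidence covers one trimer and adjuvant, so pilot both routes for each candidate.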